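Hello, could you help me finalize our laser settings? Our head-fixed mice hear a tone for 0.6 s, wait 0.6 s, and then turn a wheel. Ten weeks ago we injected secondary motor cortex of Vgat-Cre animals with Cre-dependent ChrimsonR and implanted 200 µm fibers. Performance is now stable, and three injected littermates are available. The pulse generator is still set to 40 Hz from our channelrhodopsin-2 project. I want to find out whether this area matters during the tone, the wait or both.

Find the slowest train that silences the area before collecting any behavior. At 40 Hz, inhibition may persist into the wait and masquerade as a tone effect. Decay constants will not warn you, because the circuit can recover far more slowly than they imply.

Start with 10 Hz, using 2 ms pulses at 635 nm and 2 mW at the patch cable tip. Support for those numbers is slim, so verify them in your littermates while awake, with an optrode whose fiber ends 200–300 µm above the electrode tip.

Give about 20 repeats each of 5, 10, 20 and 40 Hz, recording 4 s of baseline, the 0.6 s train and several seconds afterward. For suppressed units, compute 1 − (train firing / baseline firing), and inspect rebound and recovery.

Accept the lowest rate giving nearly total suppression with recovery much shorter than 0.6 s. Go slower if inhibition lingers and faster if spikes return between pulses. If neither works, adjust power and width. Finally, interleave intertrial illumination, remembering that unchanged choices there cannot exclude spillover.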